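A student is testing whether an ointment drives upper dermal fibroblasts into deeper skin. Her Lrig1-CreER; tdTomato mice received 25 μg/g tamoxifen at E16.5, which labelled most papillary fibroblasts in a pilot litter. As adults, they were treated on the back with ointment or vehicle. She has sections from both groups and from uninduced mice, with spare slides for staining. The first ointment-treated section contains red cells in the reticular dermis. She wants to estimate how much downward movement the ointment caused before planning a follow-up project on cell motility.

Efficient Lrig1-CreER induction at E16.5 labels reticular fibroblasts even in skin that receives no treatment.

**Question 1. Can she count every deep red cell as one that the ointment moved?**

No, because that assumes a reticular baseline of zero. Sparse induction marks mainly arrector pili and dermal papilla, but her pilot shows efficient induction. She should expect label in those structures and papillary dermis, plus abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat layer. Whether this reflects recombination in weakly expressing cells or later mixing is unresolved.

**Question 2. What should she calculate?**

She should first match the groups for age, induction and hair cycle stage, and examine uninduced skin for leakiness. Reticular label is no reason to discard a mouse. She should then stain for PDGFRα and calculate, for each compartment in each animal:

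Labelled fraction = tdTomato+ PDGFRα+ cells ÷ all PDGFRα+ cells.

Sheath cells must be counted apart from fibroblasts between follicles, and mature adipocytes apart from stromal cells. Sca1 is the appropriate check of lower dermal identity, since adults lack Dlk1 protein and express CD26 on most reticular fibroblasts.

The ointment's effect is the mean reticular fraction in treated mice minus that in vehicle mice, with uncertainty calculated across animals. She must measure this baseline herself, because the expected pattern rests on limited adult material without a controlled dose series.

**Question 3. What would justify the motility project?**

A clear excess over vehicle would make movement worth testing, although local proliferation or better survival of already labelled cells could also explain it. Similar fractions would give no support, however striking the first section looks. Because her claim depends on separating lineages, she should also run an E16.5 Dlk1-CreER trace, whose label should remain in the lower dermis of control adult telogen skin.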